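Mutant testing aims to identify the genes through which indole protects bacteria from an antibiotic. A mutant may seem unprotected at the usual indole dose, yet be protected at another, possibly because its balance of stress and defence has shifted. Its gene is wrongly called essential.

Peptide analysis offers a second example. Some peptides give their best identifying fragments at roughly half the instrument's usual collision energy, probably because a mobile proton makes them fragile. In both fields, one point is mistaken for a whole response curve.

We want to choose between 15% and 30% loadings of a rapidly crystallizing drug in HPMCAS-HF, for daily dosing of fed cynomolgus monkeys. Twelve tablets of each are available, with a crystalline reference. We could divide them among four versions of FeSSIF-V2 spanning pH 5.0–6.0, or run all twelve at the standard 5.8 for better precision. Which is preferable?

Replication at one setting cannot reveal whether different preparations respond differently around it. Loading corresponds to the mutation or peptide, and pH to the dose or energy. Unlike those analysts, however, we need to know how badly each candidate can do. The fed monkey's intestine is reportedly at pH 5–6, and this polymer's release can plunge between 5.8 and 5.5. A precise winner might therefore fail in use.

Divide the tablets, running three each at pH 5.0, 5.5, 5.8 and 6.0 for five hours alongside the reference. Express concentrations as multiples of crystalline solubility in each medium, and examine residues by diffraction. Prefer a loading that stays supersaturated throughout. Values near or below one at 5.0–5.5, with crystals present, indicate a risk of smaller, much later exposure, probably through crystallization before release.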